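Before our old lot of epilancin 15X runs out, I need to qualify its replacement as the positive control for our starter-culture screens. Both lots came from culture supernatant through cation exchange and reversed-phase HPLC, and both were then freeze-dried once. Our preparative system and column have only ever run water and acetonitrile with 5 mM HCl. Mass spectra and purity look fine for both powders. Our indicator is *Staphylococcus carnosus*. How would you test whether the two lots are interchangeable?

Dissolve both in water and compare them directly by broth microdilution. Lot comparisons can mislead when epilancins are purified with trifluoroacetic acid, because leftover trifluoroacetate depresses apparent activity and may vary between batches. Those lots need three or more rounds of drying from 2 mM HCl beforehand. Your mobile phase contains HCl instead, so both lots are already chloride salts and never picked up trifluoroacetate.

1. Set the acceptance rule in advance. Agreement within one twofold dilution is reasonable, because the assay itself varies by that much.
2. Make each stock in sterile water, and determine both concentrations by the same method, such as amino acid analysis. Equal weights of powder may contain different amounts of moisture.
3. Bring each lot to 40 µM in brain-heart infusion broth. Prepare twelve doubling concentrations downward from there, at 100 µL per well, with three rows per lot on one plate.
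4. Add 100 µL of a single *S. carnosus* suspension at 2 × 10⁵ CFU/mL to all test wells. Final peptide levels will extend from 20 µM to around 0.01 µM.
5. Use the remaining two rows for growth and sterility controls.
6. After 18 hours at 37 °C, check the controls and score the lowest concentration that stays clear in each row.
7. Run the comparison on three days with separately grown cultures, and compare the median MICs.

Both lots should fall near 0.16 µM. If they do, and they meet your rule, adopt the replacement. If both look weak, examine what they share, especially the inoculum, medium and indicator culture. If only one is repeatedly fourfold or more weaker, recheck its concentration and storage history, then treat any remaining gap as a real difference between the lots.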